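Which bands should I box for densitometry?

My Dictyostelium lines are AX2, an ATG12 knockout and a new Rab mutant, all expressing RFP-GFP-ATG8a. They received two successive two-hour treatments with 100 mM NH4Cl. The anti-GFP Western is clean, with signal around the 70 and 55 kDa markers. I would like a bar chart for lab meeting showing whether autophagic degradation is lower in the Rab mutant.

Box both, subtract background, and plot lower / (lower + upper). The upper band fits the whole reporter. The lower fits RFP-GFP, about 54 kDa, which can be the cleavage product that accumulates under these conditions. Don't skip it in search of free GFP, since that may be undetectable even in AX2, and bars near zero would conceal any defect.

Constructs can differ, so make sure your lower band also stains for RFP and is reduced in the ATG12 knockout. Should an autophagy-dependent 27 kDa band turn up, add it to the top and bottom of the ratio.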